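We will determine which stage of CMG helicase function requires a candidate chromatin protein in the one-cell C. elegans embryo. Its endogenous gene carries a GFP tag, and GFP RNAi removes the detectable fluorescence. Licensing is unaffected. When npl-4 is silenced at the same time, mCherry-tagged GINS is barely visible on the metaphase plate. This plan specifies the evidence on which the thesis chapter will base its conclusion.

Our conclusion will rest on early S phase, since an empty metaphase plate can follow defective activation as well as defective assembly. Using GFP RNAi alone, we will track GINS and a separately colored histone, unaffected by that RNAi, in the female pronucleus from completion of meiosis II. Both defects should postpone decondensation relative to untreated embryos. GINS missing from the still-condensed chromosomes, despite a normal nuclear pool, will indicate an assembly requirement. GINS remaining concentrated there will point to an activation requirement, subject to finding CDC-45 there as well.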